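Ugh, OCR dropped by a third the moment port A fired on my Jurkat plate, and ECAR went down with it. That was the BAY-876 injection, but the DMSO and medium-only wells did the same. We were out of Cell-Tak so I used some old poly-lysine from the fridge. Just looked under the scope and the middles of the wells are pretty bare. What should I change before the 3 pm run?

Your cells almost certainly detached during injection and mixing, given the bare centers and matching drop in controls. Fix the coating first.

1. Borrow Cell-Tak, or coat a new plate with fresh poly-D-lysine (50 to 100 µg/mL) for an hour, rinse twice with water and dry.
2. Wash cells into assay medium without serum or BSA, which hinder attachment. Seed about 100,000 to 150,000 in 50 µL per 96-format well.
3. Spin at 200 × g for one minute, brake off, then rest for 25 to 30 minutes at 37°C without CO2.
4. Top up slowly down the wall and check the monolayer.

Keep the medium-only injections, which should now stay flat, and don't interpret the earlier BAY-876 data. If you can't get fresh coating or a precoated plate, postpone.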